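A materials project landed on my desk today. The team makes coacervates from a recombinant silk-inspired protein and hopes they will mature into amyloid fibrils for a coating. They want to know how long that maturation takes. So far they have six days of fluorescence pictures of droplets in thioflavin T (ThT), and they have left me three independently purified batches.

ThT emits when its internal rotation is hindered. Binding to amyloid does that, but a viscous coacervate probably does too, so I expect glowing droplets from the outset. They might then stay round and look no brighter even as the tube fills with fibrils. I therefore won't make brightening a condition of success. I need the signal from the entire mixture.

I'll put each batch in a sealed plate with 20 µM ThT and read it every quarter of an hour from mixing, at 440 nm excitation and 485 nm emission. Temperature will stay fixed and shaking will match throughout. Some preformed fibrils will let me set a gain that avoids saturation. I'll subtract buffer with dye, and ask whether the team has a version that coacervates without forming fibrils, to show me the drift.

Wherever the rise clearly exceeds that drift, I'll calculate f(t) = (F(t) − F0)/(Fplateau − F0), using the fresh coacervate as F0. The team gets the time to f = 0.5 and its spread between batches. I must explain that this is half the fluorescence change and says little about yield. If I see two stages, I'll give each a half-time. Without a plateau I'll keep recording, and without a rise I'll write "no conversion detected".

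Next I'll prepare negative-stain grids of fresh and matured material for electron microscopy. I'll be convinced by new, unbranched fibrils alongside a sustained rise, even if detergent dissolves them. Seeded wells should reach halfway sooner, and an undyed sample should make fibrils as well.

I don't know that this material will hold a steady brightness, since the evidence for that behaviour is slim. Laying matched pictures beside the curves will tell me, and will document droplet shape. Should its fibrils bind ThT weakly, I'll need grids at successive times. My curves won't reveal whether growth starts within the droplets, and I would want diffraction before describing the coating as cross-β.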